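Why should a capable protein falter in company? In frog eggs, the potassium channel subunit mouse β3a works well alone. Inject equal RNA for human β2, however, and the currents look as though only β2 were there. Nobody knows why it wins.

Similarly, certain transporters that seem to carry ATP into yeast peroxisomes look idle after growth on oleate, probably because an oleate product keeps them occupied. In each case, a rival seems to hide real activity. That brings me to your plan.

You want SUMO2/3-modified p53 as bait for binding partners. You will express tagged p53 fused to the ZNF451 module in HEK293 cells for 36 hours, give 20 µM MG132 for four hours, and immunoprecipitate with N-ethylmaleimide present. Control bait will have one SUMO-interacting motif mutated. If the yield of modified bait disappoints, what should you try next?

Before scaling up, ask whether any step creates rivals for something your bait needs. When demand grows and supply doesn't, each user gets less. The channels offer only a pattern, but the yeast suggest a culprit: a supposedly helpful additive. Blocking the proteasome strands SUMO2/3 on other proteins, so you might abandon a good construct that was merely going short.

MG132 can lower modification driven by this module, probably by draining free SUMO2/3, so try omitting it. Lyse untreated cells cold with 20 mM N-ethylmaleimide. Labs' results are mixed, so keep one treated dish and compare SUMO2/3 signal per unit of precipitated tag. And please mutate both SUMO-interacting motifs in your control bait, because a single mutant can remain active in cells.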